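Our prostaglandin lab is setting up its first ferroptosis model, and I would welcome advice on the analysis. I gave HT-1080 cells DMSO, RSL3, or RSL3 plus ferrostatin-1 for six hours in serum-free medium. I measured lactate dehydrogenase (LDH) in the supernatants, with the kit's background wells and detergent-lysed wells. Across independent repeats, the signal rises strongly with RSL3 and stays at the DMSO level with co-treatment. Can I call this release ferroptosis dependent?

Your readout is LDH, an enzyme already inside the cells that escapes when their membranes fail. That makes the ordinary rescue comparison appropriate.

A return to untreated levels can mislead when the readout is a prostaglandin, because ferrostatin-1 can lower its production in healthy cells, possibly by removing the peroxides that synthesis needs. Oxylipins can also seem to accumulate when dying cells stop consuming those in the medium. LDH leakage involves neither peroxide-dependent synthesis nor consumption of medium lipids, so your groups answer the question.

Subtract the kit background, then calculate percent cytotoxicity as 100 × (sample − DMSO)/(lysed − DMSO). Check that the readings lie within the linear range, and average technical wells within each repeat. Compare the background-corrected signals by one-way ANOVA with repeat as a block, testing RSL3 against DMSO and against co-treatment. Report the differences with confidence intervals.

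You can write that RSL3 caused LDH release that ferrostatin-1 prevented, as expected for ferroptotic death. Go ahead with the data you have.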